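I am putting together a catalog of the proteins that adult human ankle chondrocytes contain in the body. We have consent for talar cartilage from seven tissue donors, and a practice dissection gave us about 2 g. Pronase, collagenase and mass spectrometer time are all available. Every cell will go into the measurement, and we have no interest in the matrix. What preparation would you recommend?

Put the freshly cut cartilage into 0.1% paraformaldehyde for 2 hours at 4°C before it meets either enzyme. Wash with PBS, then proceed to pronase and overnight collagenase. The cells will still come free, and LC-MS/MS can quantify about 7,000 proteins.

Chondrocytes digested alive mount a stress response that would enter your catalog as normal ankle biology. Hurrying and blocking translation leaves signaling and protein breakdown running. Since you need no viable cells, stop their activity at the outset. Describe the catalog as approximately native, because enzymes can still trim surface proteins.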